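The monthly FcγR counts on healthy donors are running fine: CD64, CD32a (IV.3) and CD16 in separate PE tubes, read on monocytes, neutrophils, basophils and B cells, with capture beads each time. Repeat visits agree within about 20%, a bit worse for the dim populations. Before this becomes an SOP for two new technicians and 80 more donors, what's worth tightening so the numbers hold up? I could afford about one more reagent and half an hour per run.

I'd spend the reagent on unlabelled anti-CD32b clone 2B6, in its aglycosylated N297Q form. Saturating IV.3 can also bind CD32b, which dominates on basophils and B cells, so their CD32a counts could be repeatable but inflated. Monocytes and neutrophils should barely be affected.

Add it to every CD32a cell tube at 10 µg/mL for 15 minutes on ice, then add IV.3 without washing. The cross-reaction may not show in every lab, so first compare a few donors with and without it. B cells should fall to near background while monocytes hold steady. If B cells stay positive, titrate 2B6 upward.

Agreement within 20% is respectable, so the rest mostly costs time:

- Confirm saturation on both neutrophils and the top bead by checking that doubling the antibody adds under 10%. Neutrophil CD16 is the likeliest to run short.
- Reserve antibody and bead lots for the whole study, and overlap any replacements for three runs.
- Fix the anticoagulant, time to staining, blood volume, temperature, washes and lysis. Delay and rough handling shift neutrophil CD16.
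- Use the remaining time for a PE FMO, subtracted per population, and enough acquisition for 500 to 1,000 basophils. Report values indistinguishable from background as below the detection limit.
- Lock the gating template and detector targets, and gate monocyte subsets consistently, since their proportions drive overall CD16.
- Have each technician run five split samples alongside you, aiming for 10 to 15% agreement on bright populations.

If money allows, run one lot of stabilised control blood every time, because beads won't catch handling differences. Check that it stains with all three clones, then chart it and investigate results beyond two standard deviations.

Report antibody binding capacity, and note in the SOP that neutrophil CD16 is essentially CD16b. With the block, B cells should be near background for all three stains, which makes them a free specificity check.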